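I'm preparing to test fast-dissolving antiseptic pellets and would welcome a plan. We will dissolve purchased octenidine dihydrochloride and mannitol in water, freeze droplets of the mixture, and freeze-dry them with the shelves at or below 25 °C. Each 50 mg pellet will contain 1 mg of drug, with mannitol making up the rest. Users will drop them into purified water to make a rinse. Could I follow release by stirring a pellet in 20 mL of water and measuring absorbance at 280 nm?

You can. The octenidine formulation that calls for a different liquid is 9:1 polylactic acid:polyethylene oxide printed at 210–220 °C. Water recovers next to none of its drug, so its releasable content is measured in 2 wt% Tween 20, a surfactant that recovers nearly everything in three days.

Your process stops at 25 °C, and the only other ingredient is a sugar alcohol that dissolves. There is neither a hot step to alter the salt nor a plastic to retain it. Water is also exactly what your users will add.

Prepare octenidine standards in purified water, with a dissolved drug-free pellet as the blank. Stir each weighed pellet in 20 mL at the temperature at which the rinse will be made. Take closely spaced early samples and continue until the reading levels off, diluting into the calibration range as needed. At each time, multiply concentration by the volume then in the vessel, add the drug removed in earlier samples, and divide by the pellet's load. Go ahead in purified water.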